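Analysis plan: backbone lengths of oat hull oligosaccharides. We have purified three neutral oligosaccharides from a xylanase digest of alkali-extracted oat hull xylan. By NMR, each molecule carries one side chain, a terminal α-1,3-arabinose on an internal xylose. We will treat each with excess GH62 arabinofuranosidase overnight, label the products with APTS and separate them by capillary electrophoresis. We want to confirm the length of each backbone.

A single GH62 digest is appropriate for these samples. The enzyme can leave an arabinose in place when the next xylose carries another arabinose or a glucuronic acid, even after long incubation with ample enzyme. Such material would need a parallel digest with GH51, which can remove crowded arabinose. Each of our molecules has only one side chain, so the neighbouring xyloses are bare. The arabinose is also terminal, so no cap protects it.

We will therefore proceed as planned and expect one linear product from each oligosaccharide. Every digest will be run alongside its untreated starting material and a ladder of linear xylo-oligosaccharides. We will score cleavage as loss of the starting peak and appearance of a new one. Backbone length will be assigned from the standard that migrates with the product, since branched molecules do not migrate by sugar count.

Findings on GH62 specificity vary between laboratories, so the analyst should check our batch on a known substrate with isolated arabinose under the same conditions.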